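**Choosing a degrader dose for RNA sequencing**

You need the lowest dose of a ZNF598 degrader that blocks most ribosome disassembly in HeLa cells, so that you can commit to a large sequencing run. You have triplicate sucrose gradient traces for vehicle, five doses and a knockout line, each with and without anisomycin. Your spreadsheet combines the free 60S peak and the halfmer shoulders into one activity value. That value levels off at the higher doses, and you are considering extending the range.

**Likely cause:** The score contains signal that survives without ZNF598. Anisomycin produces halfmers even in knockout cells. If unchanged halfmers supply half your score, complete inhibition reads as 50%, and more degrader cannot help.

**Fix:** Score the shift from polysomes into both 60S and 80S, which ZNF598 loss does suppress.

1. Integrate polysomes, 60S and 80S as fractions of total ribosomal absorbance. Separate the halfmers consistently and report them apart, since normalising them to the knockout only amplifies noise.
2. For each region, calculate Δ as the anisomycin fraction minus the matched unstressed fraction.
3. Calculate percentage inhibition as 100 × (Δvehicle − Δdose)/(Δvehicle − Δknockout).
4. Average the regions whose controls separate well beyond replicate noise, and check that they agree.
5. Choose the lowest dose that approaches the knockout response across biological replicates.

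**Before sequencing:** Inspect the unstressed traces, because reduced ribosome loading can mimic inhibition. This score rests on gene deletion in one cell line and is unvalidated for degraders, so confirm that your dose has no effect on knockout profiles.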